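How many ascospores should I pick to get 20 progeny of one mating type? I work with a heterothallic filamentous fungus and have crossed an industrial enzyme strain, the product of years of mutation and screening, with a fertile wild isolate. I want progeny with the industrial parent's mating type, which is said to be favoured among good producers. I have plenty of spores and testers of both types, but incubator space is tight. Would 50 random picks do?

They might fall well short. What matters most is the frequency of your type among the surviving progeny of these particular parents, so measure that first.

1. Start with the pedigree. Years of mutagenesis often leave translocations and harmful mutations. Some spores then die, and alleles linked to the damage can become scarce. Random picking only samples the survivors. A 1:1 default is reasonable for wild parents with matching karyotypes, but it is unverified for yours.

2. Type 50–100 unselected viable progeny, and calculate the wanted fraction, p, with a binomial confidence interval. Existing unselected counts from the same parents will also do. If you can get neither, assume a pessimistic fraction and freeze extra spores.

3. Leave the claim about good producers out of the calculation. A type that is rare overall can be enriched among the best strains and still be a minority even there.

4. You will need 20/p typed isolates on average. For about 95% assurance, take the smallest n for which np − 1.645√(np(1−p)) ≥ 19.5. Supposing p is 0.25, the average is 80 and the assured number is 108. For a cautious budget, use the lower confidence limit instead, which would give 161 if that limit were 0.17. Then divide by your establishment rate. At 80%, those 161 isolates require 202 picks.

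5. Plate thinly and take every germling on each plate you use, in the pilot too, so that you do not favour quick growers. For Trichoderma reesei, spread about 30 ascospores per water-agar plate and incubate at 30°C for at least 48 hours. Contaminating conidia barely develop on that medium. Adjust the conditions for your species.

6. Cross the isolates with both fertile testers, and compare the final fraction and its interval with your planning value.

Your cross could be skewed either way or not at all, so do not borrow another pair's ratio.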